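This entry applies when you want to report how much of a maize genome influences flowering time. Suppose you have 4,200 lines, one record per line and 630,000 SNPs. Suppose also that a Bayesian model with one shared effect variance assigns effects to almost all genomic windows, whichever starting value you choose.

Suspect overestimation, which occurs in simulated cattle at this marker-to-record ratio. Avoid switching to window-specific variances, which keep the proportion near its initial setting.

Simulate known proportions on your lines. Refit the shared-variance model from 0.04 and 0.4, with every SNP and with about 50,000 evenly spaced ones. If only the latter recovers the truth, try estimating there and fixing that value at full density.

You can safely write, "The full-panel estimate approached one and may be inflated." Writing "Nearly every region controls flowering" or "Thinning guarantees a correct estimate" goes too far. Use the first sentence until your check is complete.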